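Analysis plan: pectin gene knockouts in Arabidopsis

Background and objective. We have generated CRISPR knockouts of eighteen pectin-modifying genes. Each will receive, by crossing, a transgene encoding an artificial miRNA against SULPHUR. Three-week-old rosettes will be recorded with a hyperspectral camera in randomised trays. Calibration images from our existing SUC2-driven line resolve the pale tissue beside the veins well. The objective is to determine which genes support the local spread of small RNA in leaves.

Rationale. Bleaching beside veins partly records RNA that entered the phloem through primary plasmodesmata and unloaded in young leaves. It can survive a substantial loss of secondary plasmodesmata. We will therefore cross all knockouts to one single-locus ATML1 reporter, whose epidermal miRNA must traverse secondary channels to bleach the mesophyll.

Primary outcome. We will divide chlorotic pixels by total rosette pixels in plants homozygous for the reporter. Reproducible partial regreening across the blade, relative to the reporter parent, will qualify a knockout for follow-up.

Classification. No knockout will be excluded for low miRNA abundance alone. We will calculate R = mesophyll miRNA / epidermal miRNA, and treat R(knockout)/R(parent) consistently below one as evidence of impaired movement. AGO1 loading must be unchanged. Support will be strongest where SULPHUR mRNA rises in whole leaves but remains at parental levels in epidermis.

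Limitations. The greater sensitivity of ATML1 is inferred from sparse evidence, so positives will also be imaged with SUC2. Carboxyfluorescein movement across the leaf will test whether defects extend beyond RNA.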